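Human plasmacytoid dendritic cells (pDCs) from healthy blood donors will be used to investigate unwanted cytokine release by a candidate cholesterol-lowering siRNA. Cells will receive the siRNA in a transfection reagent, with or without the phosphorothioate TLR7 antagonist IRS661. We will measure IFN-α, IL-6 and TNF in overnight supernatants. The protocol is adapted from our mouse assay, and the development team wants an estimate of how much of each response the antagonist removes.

Control qualification will precede any estimate of inhibition. We will not carry over the conventional 15-nucleotide control, because at 1 µM it can make mouse pDCs secrete IL-6 and IFN-α unaided. It can also amplify their IL-6 response to polyU while leaving agonist-induced IFN-α almost unchanged. Such a reference would inflate apparent blockade. This evidence is narrow and does not establish stimulation of human cells, so our own donors will decide which control is suitable.

Our candidate will be a scrambled, fully phosphorothioated 20-mer with IRS661's composition, lacking the 5′ inhibitory motif and any new CpGs or guanine runs. Both oligos will start at 1 µM.

Each donor will contribute nine conditions: vehicle, scramble or IRS661, combined with medium, reagent alone or complexed siRNA. For all three cytokines, the scramble must leave agonist-free wells at baseline and reproduce the stimulated vehicle response. Stimulation requires another scramble, whereas suppression requires a lower matched dose.

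After subtracting unstimulated vehicle values, we will report 1 − (IRS661 response / vehicle response) per donor. A parallel calculation against the scramble will reveal whether the reference changes our conclusion.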